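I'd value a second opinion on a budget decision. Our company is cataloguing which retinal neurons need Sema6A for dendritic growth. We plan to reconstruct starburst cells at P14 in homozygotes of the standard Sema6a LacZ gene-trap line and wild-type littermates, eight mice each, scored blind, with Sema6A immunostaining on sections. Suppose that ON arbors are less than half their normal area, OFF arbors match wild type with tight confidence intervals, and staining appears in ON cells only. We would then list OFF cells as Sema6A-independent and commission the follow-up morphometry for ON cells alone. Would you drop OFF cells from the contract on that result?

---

With blind scoring, eight mice per group and tight intervals, I would believe that OFF arbors are normal in this line at P14. The catalogue entry makes a larger claim, though, which is that they grow normally without Sema6A.

Does the staining close that gap? Sema6A is a transmembrane ligand that acts on neighbouring cells, and OFF starburst cells carry its receptor, PlexinA2. They could respond to protein from ON cells or other retinal neurons, particularly early on, when their processes lie close together. Lack of staining in OFF cells therefore doesn't establish independence.

So the inference rests on the allele removing all function. A gene trap diverts splicing while leaving the coding exons in the genome, and splicing around the insertion can yield some normal protein. The severe ON phenotype shows a substantial loss, but ON cells might need a lot of Sema6A while OFF cells manage with a trace. Even blank mutant sections wouldn't exclude that, because immunostaining can miss low levels. Nor would more mice help, as they would all share the same allele.

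I don't know that residual protein is sustaining the OFF arbors, but I consider it a real risk, since partial loss and true independence could both produce precisely this result. Dropping those cells would also remove the chance of discovering the error.

I would not drop OFF cells on this evidence. I'd list them as unaffected in gene-trap homozygotes at P14 and keep one OFF comparison in the contract, using a verified Sema6a deletion null, removed in the germline or throughout the early retina, against littermates. If their arbors are normal there too, I would restrict the remaining morphometry to ON cells.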